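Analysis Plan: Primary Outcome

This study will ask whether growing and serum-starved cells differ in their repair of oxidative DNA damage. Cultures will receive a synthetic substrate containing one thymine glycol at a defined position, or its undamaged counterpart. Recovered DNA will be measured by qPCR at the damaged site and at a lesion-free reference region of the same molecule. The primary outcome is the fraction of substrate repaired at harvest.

Because read-through inflates estimates from primers that stop short, the test primer will overlap the lesion and terminate one nucleotide after it (+1). Reactions will use non-proofreading Taq, for an anticipated window of five to six cycles; proofreading would narrow this to approximately one. As this placement's generality is uncertain, positions −1 through +2 will first be screened on pure standards.

Assuming near-perfect doubling, apparent repair will be f = 2^(−ΔΔCt), normalized to the reference region and undamaged counterpart. We will report (f − b)/(1 − b), with b measured on untreated damaged substrate.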